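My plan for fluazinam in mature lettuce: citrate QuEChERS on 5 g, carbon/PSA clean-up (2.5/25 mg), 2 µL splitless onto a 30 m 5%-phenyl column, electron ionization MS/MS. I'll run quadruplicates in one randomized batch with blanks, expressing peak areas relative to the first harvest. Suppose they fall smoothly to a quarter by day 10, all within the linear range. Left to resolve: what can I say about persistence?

Lettuce co-extractives could alter the GC response, usually enhancing it by masking active sites in the inlet. However, every extract is mature lettuce prepared identically, so a shared factor cancels when I divide by the first harvest. To mimic this decline, the matrix effect would have to change steadily and fourfold in ten days, which is implausible in an already mature crop. Randomization also keeps instrument drift from tracking harvest date.

The decline is therefore real. A quarter remaining means two halvings in ten days, or a first-order rate constant of about 0.14 per day. I can report that fluazinam dissipates from this lettuce with a half-life of about 5 days under these growing conditions.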